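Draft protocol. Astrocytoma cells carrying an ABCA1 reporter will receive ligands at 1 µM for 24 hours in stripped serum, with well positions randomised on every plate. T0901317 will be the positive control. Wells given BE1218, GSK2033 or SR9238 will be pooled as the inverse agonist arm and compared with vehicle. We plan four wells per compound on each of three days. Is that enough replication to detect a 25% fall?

Comments. Edge effects are the customary concern with small differences, but randomised positions keep them from systematically favouring one arm.

The replicate count depends more on the pooling, which treats different molecules as repeats of one treatment because they share a name. Even near relatives can drive a receptor's target in opposite directions, probably by favouring different coregulators. Averaging them cancels real effects and turns the difference between compounds into apparent noise.

In this arm, a third of the wells will probably rise while the rest fall. The mean could sit near or above vehicle, and extra days would only measure that misleading mean more precisely.

Although all three are biphenyl sulfones published as inverse agonists, BE1218 partially activates the astrocytoma ABCA1 reporter, while GSK2033 and SR9238 suppress it. Reports on BE1218 disagree, so settle the groups locally before counting replicates.

1. Run a pilot concentration series for each ligand in your cells and medium, including vehicle, T0901317 and a viability reading.
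2. Express each response as 100 × (compound − vehicle)/(T0901317 maximum − vehicle).
3. Assign groups from the signed values at 1 µM, leaving differences within replicate error unranked. Provisionally give BE1218 its own intermediate arm.
4. Corroborate with SRC1 recruitment to LXRβ by TR-FRET, but take efficacy from the cells.
5. Calculate the number of independent days from the pilot variability of each confirmed suppressor.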